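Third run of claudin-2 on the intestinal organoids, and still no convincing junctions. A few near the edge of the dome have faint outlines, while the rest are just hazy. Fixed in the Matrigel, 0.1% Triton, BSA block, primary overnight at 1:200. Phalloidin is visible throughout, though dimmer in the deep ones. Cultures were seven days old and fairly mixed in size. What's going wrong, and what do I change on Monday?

My best bet is that staining through Matrigel is limiting antibody access and adding haze. Better outlines at the edge fit that, and phalloidin is so much smaller than an antibody that its penetration is little reassurance. In order, I'd address these causes:

1. The gel is in the way. Release the organoids in cold Cell Recovery Solution for 30 to 60 minutes before fixing. Coat tips and tubes with BSA, since organoids stick, and let them settle by gravity.
2. The fixation or permeabilisation doesn't suit the antibody. Claudins often stain poorly after PFA, which could explain why even the edge is faint. Compare 4% PFA for 20 minutes followed by 0.5% Triton for 30 minutes against methanol at -20°C for 15 minutes. Methanol ruins phalloidin staining, so leave it out there.
3. There is little claudin-2 to see. It is concentrated in crypt cells, so differentiated regions of day seven organoids may be truly negative. Compare similarly sized organoids and concentrate on the buds, or use day three or four cultures.
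4. The antibody is poor for immunofluorescence. Test it on an intestinal section, where crypt junctions should be clear.

On Monday, release one batch, split it between the two fixes and co-stain both for ZO-1. Block in 5% serum, keep the primary at 1:200 and rock overnight at 4°C, then wash three times for an hour each. Include a sample without primary. Image by confocal, looking for a fine mesh at the luminal surface, which appears as apical dots in cross section.

If both proteins are sharp after both fixes, access was the problem. If claudin-2 only works in methanol, it was fixation. Sharp ZO-1 without claudin-2 in either points to expression or the antibody, which the tissue section will separate. If even ZO-1 stays hazy, switch to 10 µm cryosections of the organoids.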